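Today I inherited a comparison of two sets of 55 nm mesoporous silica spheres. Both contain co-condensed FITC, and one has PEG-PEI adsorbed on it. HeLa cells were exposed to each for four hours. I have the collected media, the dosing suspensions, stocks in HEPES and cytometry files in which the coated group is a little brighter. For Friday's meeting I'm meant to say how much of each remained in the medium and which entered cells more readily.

Before comparing any signals, I must find out how bright each formulation is. I'll read equal silica concentrations at a single gain, using bare spheres taken through the same incubation and washes, and calculate R = (coated − blank)/(bare − blank). My instinct says positive charge should boost fluorescein, but this coating can weaken it roughly 5- to 20-fold. For spheres this small I'll plan on twentyfold, though that is only a loosely established starting point.

Reading the media directly on one curve would therefore mislead me. I'll dilute each dosing suspension in culture medium for its own standards, then rock those, the samples and blanks overnight with NaOH at 1 M. With the silica dissolved, I can use 490 nm excitation and 520 nm emission and divide each net signal by the appropriate slope. If digestion doesn't bring R near 1, I'll suspect dye loss.

I mustn't divide the cytometry values by R, since intracellular pH shifts brightness again. If the dimmer spheres gave brighter cells, I can report qualitatively greater uptake, pending confirmation with a pH-insensitive dye.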